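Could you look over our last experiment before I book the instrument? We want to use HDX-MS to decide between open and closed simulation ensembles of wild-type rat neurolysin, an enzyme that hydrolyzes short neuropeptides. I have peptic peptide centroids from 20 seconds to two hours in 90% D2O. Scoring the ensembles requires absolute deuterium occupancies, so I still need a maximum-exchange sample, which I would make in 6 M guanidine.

Make that sample twice. Even a protease that prefers short substrates may cut itself in guanidine, erasing peptides your ensemble scores need.

Saturate one aliquot with a tight-binding active-site inhibitor, confirm inhibition, and only then denature it. Give the second only solvent. Exchange both in 90% D2O with denaturant for three hours at 25 °C.

Normalize vulnerable peptides against the inhibited aliquot. Should your inhibitor bind covalently and conceal the catalytic peptide, seek it in the second.

The evidence comes from one other enzyme, so check whether peptides containing neurolysin cleavage sites disappear without inhibitor and persist with it.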